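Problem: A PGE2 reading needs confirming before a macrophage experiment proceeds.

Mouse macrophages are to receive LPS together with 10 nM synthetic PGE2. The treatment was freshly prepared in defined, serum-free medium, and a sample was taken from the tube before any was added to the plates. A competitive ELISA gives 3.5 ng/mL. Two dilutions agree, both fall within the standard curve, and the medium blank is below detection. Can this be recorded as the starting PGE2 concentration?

Yes. Multiply ng/mL by 2.84 to obtain nM. Here, 3.5 × 2.84 is about 9.9 nM, which agrees with the intended dose.

A PGE2 ELISA becomes doubtful when the sample contains what activated macrophages have secreted. These cells release PGD2, thromboxane and other cyclooxygenase products, and antibody binding to those lipids is the probable reason that readings can run high. An absolute value then calls for liquid chromatography with tandem mass spectrometry (LC-MS/MS), using a deuterated internal standard.

This sample, however, was drawn before the medium touched any cells. It is fresh and has no serum, so its only prostaglandin is the PGE2 you added. The blank and dilutions are satisfactory, and the ordinary standard curve applies. Record the concentration without correction and treat the plates as planned.

Revisit the question if you later assay medium from the stimulated wells. Laboratories differ on whether the overestimate appears, so check your kit at that stage by measuring split supernatants with both techniques.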